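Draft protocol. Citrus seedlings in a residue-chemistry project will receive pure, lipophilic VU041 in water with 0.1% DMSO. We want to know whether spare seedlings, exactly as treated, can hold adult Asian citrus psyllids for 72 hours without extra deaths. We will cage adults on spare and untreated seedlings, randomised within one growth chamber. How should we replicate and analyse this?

Comments. Temperature differences should not bias survival, since positions are randomised in one chamber.

The compound must pass an outer covering to act, and poor passage makes potent agents look harmless. VU041 residues can indeed appear inactive without 0.01% Tween-80, probably because little crosses the waxy cuticle. That would spoil an estimate of potency.

However, you are asking about these seedlings exactly as treated. Any poor uptake will be the same in the test and in later use, so it belongs in the answer. Leave the mixture unchanged.

1. Run three cohorts, each with several seedlings per group and ten adults per seedling.
2. Count deaths daily through 72 hours.
3. Report the mortality difference with its confidence interval, using seedlings as replicates and cohorts as blocks.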